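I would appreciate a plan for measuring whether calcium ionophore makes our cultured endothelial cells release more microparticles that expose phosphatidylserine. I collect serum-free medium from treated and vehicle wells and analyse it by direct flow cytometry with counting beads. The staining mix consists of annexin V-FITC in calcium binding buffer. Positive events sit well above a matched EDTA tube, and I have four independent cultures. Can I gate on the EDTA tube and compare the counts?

Set your gate on the EDTA tube and compare the counts as you propose. Particles from antigen-negative cells are needed when an antibody is used to claim a surface antigen, because antibodies can stick to particles lacking the target and still exceed an isotype. Your mix contains no antibody. Annexin V needs calcium to bind phosphatidylserine, so chelation gives you the usual baseline with the same probe on the same particles.

1. Collect equal volumes after equal incubation times, and record cell number and viability for each well. Clear cells and debris with identical spins.

2. Filter the buffers and titrate the annexin V. Split each sample into a calcium tube and a tube with enough EDTA to chelate all the calcium. Stain both at the same probe concentration for 15 minutes in the dark.

3. Run buffer alone and annexin V in unused medium plus binding buffer to measure background events. Avoid diluting in phosphate buffer, which can form precipitates with calcium.

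4. Add a known number of counting beads and acquire all tubes with fixed settings. Check with a dilution series that counts fall in proportion, so that you know several particles are not being read as one.

5. Treat an aliquot with 0.05% Triton. Vesicles should largely disappear, whereas protein complexes tend to remain.

6. Calculate concentration as (positive events ÷ bead events) × (beads added ÷ sample volume), correcting for any earlier dilution. Subtract the reagent background, multiply by the collected volume, and divide by cell number.

7. Compare ionophore with vehicle within each culture, and report the paired effect with its confidence interval, treating the cultures as your four replicates.

Describe the outcome as detectable annexin V-positive microparticles released per cell, since the cytometer will miss the smallest and dimmest vesicles.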